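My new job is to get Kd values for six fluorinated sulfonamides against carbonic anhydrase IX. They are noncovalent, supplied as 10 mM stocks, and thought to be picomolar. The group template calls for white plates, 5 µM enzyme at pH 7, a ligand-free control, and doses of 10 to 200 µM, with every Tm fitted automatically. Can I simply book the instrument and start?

I'm taking a general-purpose method to the far end of the affinity scale. It presumes that molecules swap partners faster than the temperature changes. Very tight pairs might not, and if the readout stops following dose, the fit will compensate by lowering the affinity.

What would that mean for my six? Their Tm could be stuck from one equivalent upward, as can happen with this class, though I can't be sure that slow release is why. The template starts at two equivalents, so I'd never see the bend. I could hand the chemists constants an order of magnitude too weak.

So I'll first measure active enzyme and insert a run of doses across 2.5–10 µM. Curves that keep rising can stay automatic. Where one flattens at 1:1, I'll tie the depletion model to the control and the first saturated point, holding the unfolding parameters and binding enthalpy fixed.

I don't want to trust an empirical anchor alone. I'll book a second run at pH 5 to weaken binding, get unfolding parameters there, and use the sulfonamide and zinc-water pKa values to compare intrinsic Kd. Anything disagreeing by more than about twofold gets marked unconfirmed.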